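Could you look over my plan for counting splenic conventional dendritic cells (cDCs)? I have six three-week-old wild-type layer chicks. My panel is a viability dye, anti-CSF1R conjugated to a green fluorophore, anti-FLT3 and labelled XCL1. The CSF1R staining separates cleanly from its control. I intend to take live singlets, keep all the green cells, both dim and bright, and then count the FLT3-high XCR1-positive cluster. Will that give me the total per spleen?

Yes, go ahead. Starting with green cells causes trouble in CSF1R-eGFP reporter chickens, where roughly one splenic cDC in five shows little or no eGFP despite having normal surface CSF1R. Your chicks have no transgene, and your green signal comes from an antibody against the receptor itself, so that mismatch cannot arise. Gate live singlets, all CSF1R-positive cells and then the FLT3-high XCR1-positive cluster, as you proposed. Divide the events in that cluster by the live singlet events, and multiply by the viable cells recovered from that spleen.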